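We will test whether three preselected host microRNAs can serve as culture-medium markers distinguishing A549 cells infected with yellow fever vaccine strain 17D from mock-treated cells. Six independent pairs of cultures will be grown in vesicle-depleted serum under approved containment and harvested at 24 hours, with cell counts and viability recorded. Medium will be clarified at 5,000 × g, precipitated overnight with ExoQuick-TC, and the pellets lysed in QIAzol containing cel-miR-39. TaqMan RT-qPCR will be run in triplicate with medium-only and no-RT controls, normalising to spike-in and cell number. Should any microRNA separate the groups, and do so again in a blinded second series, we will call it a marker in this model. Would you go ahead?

The claim we need to support is that a microRNA measured in this medium preparation distinguishes infected from mock cultures at 24 hours. We can weigh each risk against that.

ExoQuick is a polymer precipitant, so it will bring down protein-bound RNA and probably virions along with vesicles, and a 5,000 × g spin leaves some small debris. That would undermine a claim about exosomal packaging. Here, though, we aren't naming a carrier, and a reproducible difference counts as a marker whichever particle holds it. Further purification could even discard useful signal.

Infection might also damage cells and release their microRNAs. At 24 hours we would expect limited cytopathic effect, depending on the dose, and the counts and viability will help us interpret any difference. Leakage would affect the explanation and the specificity for yellow fever, but we are claiming neither a mechanism nor discrimination from other insults.

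Serum is another candidate, because vesicle depletion leaves some bovine microRNAs, many identical to human ones. Both groups share that background, however, and the medium-only control shows its size. Carryover from the inoculum is conceivable, but a conventional matched mock accounts for most of it, and nothing here suggests a mismatch.

For normalisation, cel-miR-39 enters at lysis, so it tracks extraction and amplification but misses variation in precipitation. That variation should mostly add noise, which the independent pairs and second series will test. Spike-in plus cell number is sensible when infection could shift any endogenous reference.

I'm fairly confident that none of these risks defeats the stated aim, so we should go ahead as planned. A microRNA that separates the groups and does so again in the blinded series can reasonably be called a culture-medium marker in this model.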